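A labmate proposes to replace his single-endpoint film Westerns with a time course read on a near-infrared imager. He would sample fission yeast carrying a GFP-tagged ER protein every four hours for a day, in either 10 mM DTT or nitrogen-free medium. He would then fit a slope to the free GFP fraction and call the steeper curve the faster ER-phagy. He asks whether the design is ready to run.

Comparing rates of GFP release is the routine approach, but a slope depends on both delivery and proteolysis just as a single band does. A better detector and more time points cannot separate them. Fission yeast in 10 mM DTT can release less GFP than starved cells while forming more autophagosomes with membrane cargo. This is drawn from only one comparison, whose strains and schedules differed, yet it makes the slopes an unsafe basis for his ranking.

The main change is to add microscopy of the very cultures he blots. He should use wild-type reporter cells with Cpy1-mCherry marking the vacuoles, and measure the portion of GFP inside them at 12 and 24 hours in both media. If the DTT curve is shallower but its vacuolar signal is as high or higher, impaired proteolysis is indicated. If vacuolar signal is lower too, he should report lower delivery.

I recommend running the time course with those two imaging sessions added, trying vacuolar signal first for the ranking, and labeling the fitted slopes as rates of GFP release.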